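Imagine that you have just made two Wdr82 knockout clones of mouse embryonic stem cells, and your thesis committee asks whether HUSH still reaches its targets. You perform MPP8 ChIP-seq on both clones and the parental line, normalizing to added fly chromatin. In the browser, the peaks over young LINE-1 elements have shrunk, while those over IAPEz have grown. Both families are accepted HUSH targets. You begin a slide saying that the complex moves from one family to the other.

Hold that slide, because you have followed a protein with more than one job. MPP8 works in HUSH, but it also associates with KRAB zinc finger–TRIM28 complexes, and IAPEz is bound by TRIM28. The element is a true HUSH target, yet its MPP8 signal can grow while HUSH disappears. Your fly chromatin cannot distinguish these two sources.

First, and above all, profile TASOR next to MPP8 in the parent and in both knockouts. TASOR defines the complex. Its antibodies are poor, so use an endogenous tag if you can.

Second, classify the parental peaks as having both proteins or only MPP8. Expect a large minority of MPP8 sites to lack TASOR. Do not substitute H3K9me3 for this test, because over half of TASOR peaks in these cells lack the mark, and many MPP8-only sites have it.

Third, split the targets by TRIM28 binding, H3K9me3 and repeat family. Averaging LINE-1 and LTR elements together would let losses and gains cancel.

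Fourth, work out log2(knockout/parent) from normalized signal for each subunit in every class, and read HUSH occupancy from TASOR. If IAPEz gives a negative value for TASOR and a positive one for MPP8, your slide should say that HUSH is lost there while independent MPP8 binding increases.

Fifth, look at the MPP8-only sites. If those with TRIM28 also gain signal, you have support for an effect outside HUSH.

Finally, run immunoblots and a co-immunoprecipitation. Normal amounts of subunits that still associate point to a targeting defect. Check LINE-1 ORF1 protein to see whether silencing has failed.

You may be tempted to say that freed MPP8 migrates to TRIM28. Call that a hypothesis, since it rests on overlapping binding sites. And if the committee meets before your TASOR data arrive, tell them that MPP8 binding changed and that HUSH occupancy at IAPEz remains open.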